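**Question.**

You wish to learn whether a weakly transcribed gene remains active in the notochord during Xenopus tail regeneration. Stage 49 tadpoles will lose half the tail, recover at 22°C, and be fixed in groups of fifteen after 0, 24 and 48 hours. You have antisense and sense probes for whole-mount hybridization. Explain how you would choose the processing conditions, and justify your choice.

**Model answer.** The specimens become harder to enter as the experiment proceeds. Whenever a sample closes itself off, applied agents reach less of what is inside, and the contents seem scarce or unresponsive. Thus bacteria in an intact catheter segment under a mouse's skin can escape an antibiotic that works on split segments, probably because host tissue stops up the opening.

The notochord is similarly open at time zero and capped by wound epithelium by 24 hours. Conditions chosen on the earliest group will understate expression in the others, turning continued activity into apparent downregulation.

I would therefore optimize on the 24- and 48-hour tails, the least accessible in the series. They should receive 15 minutes of proteinase K, with a pilot starting at 10 µg/mL and room temperature to find a dose that preserves the regenerate. Each wash in PBS with 0.2% Tween should take 10 minutes, and development in BM Purple with levamisole about 24 hours, shortened if the sense controls darken. Time-zero tails serve as positive controls and may saturate. I would report where transcript is detected at each time, without treating depth of colour as abundance.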